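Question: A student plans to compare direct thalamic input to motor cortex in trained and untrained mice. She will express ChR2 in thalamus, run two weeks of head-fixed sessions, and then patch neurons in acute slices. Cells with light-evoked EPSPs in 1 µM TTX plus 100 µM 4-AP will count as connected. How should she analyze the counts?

Model answer: The counts depend on a standard drug test, and such a test can mislead outside the preparation for which it was devised. In an intact brain, this TTX dose might spare deep spiking and exaggerate connectivity. There, 1 mM topical TTX alone leaves direct EPSPs under roughly 20 mW illumination, making 4-AP unnecessary and allowing a latency cutoff of about 5 ms to be calibrated.

However, only her training takes place in vivo. She records in slices, where micromolar TTX blocks spikes and 4-AP is the established way to restore direct release. Her scoring therefore stands. She should keep both drugs, calculate the connected fraction for each mouse, and compare groups with the mouse as the replicate.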